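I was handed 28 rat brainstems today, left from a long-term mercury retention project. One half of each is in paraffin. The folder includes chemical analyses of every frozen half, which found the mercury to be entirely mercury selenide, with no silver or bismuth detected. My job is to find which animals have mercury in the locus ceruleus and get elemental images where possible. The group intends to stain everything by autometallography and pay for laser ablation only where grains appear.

Grains form when reactive inorganic deposits, such as metal sulfides or selenides, seed the growth of silver from a developer. An ablation map arises differently, by sampling tissue and counting an element whatever it was bound to. The stain needs only about ten suitable molecules in a cell, while the laser needs roughly 0.05–0.8 µg/g.

So when would an unstained section give a positive map? That happens when the metal is in a form that cannot develop, perhaps an organic compound. In human autopsy tissue with unknown exposures, I would expect this often and would map every case.

Here the chemical form is already known for each animal. It is mercury selenide, which is just what the stain develops. There is no sign of an unreactive pool for the laser to uncover, so the more sensitive technique is a sensible screen. I will follow the group's plan.

1. I will stain all 28, with a known positive in each run and a counterstain-only section for comparison. If a positive control fails, I will repeat that run.

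2. I will confirm that each section contains the nucleus and note the percentage of its neurons with at least ten grains.

3. From positive animals, I will send adjacent 7 µm sections for mercury-201 and phosphorus mapping with a 50 µm spot, marking the same side that I scored.

4. I will read the maps under coded labels, take thresholds from blanks and surrounding tissue, and discount signal that hugs a cut edge or ignores the anatomy.

5. I will report unstained animals as having no mercury detected in the nucleus. Stained animals with blank maps will remain positive, with deposits presumably below the instrument's limit.

Nothing suggests silver in these rats, and I am attributing no grains to it, so I see no need for a silver-removal step. I can book the laser once the slides are scored.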